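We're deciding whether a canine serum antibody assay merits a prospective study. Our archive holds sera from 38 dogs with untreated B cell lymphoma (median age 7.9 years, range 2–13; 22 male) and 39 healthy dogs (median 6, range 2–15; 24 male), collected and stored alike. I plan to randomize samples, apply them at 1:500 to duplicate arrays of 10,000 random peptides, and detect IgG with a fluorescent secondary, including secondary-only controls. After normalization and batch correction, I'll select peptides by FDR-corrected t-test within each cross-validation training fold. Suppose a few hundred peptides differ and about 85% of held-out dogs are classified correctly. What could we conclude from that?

Your design covers the usual ways of getting a falsely good number. The sera were handled alike, the dogs were untreated, run order is randomized and selection happens inside the training folds. Provided each dog's duplicates stay together and batch correction doesn't use held-out diagnoses, 85% is a fair estimate, with a rough 95% interval of 75% to 92%.

I did consider whether the imperfect matching could explain it, since antibody repertoires change with age and exposure. Sex can contribute almost nothing, as the groups are 58% and 62% male. The median ages differ by about two years, but the ranges overlap almost entirely. If the standard deviation is roughly three years, even a perfect readout of age would classify only about 60% to 65% correctly. Reaching 85% would take groups that barely overlapped in age. Some peptides may track age, but it is very unlikely to account for the result, and you can confirm that by comparing against a model using only age and sex.

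The more relevant limit is that your controls are healthy. Part of the pattern could reflect inflammation or altered immunoglobulin production shared with other illnesses. That wouldn't make the separation false, but this archive can't tell you how specific it is to lymphoma. Likewise, a few hundred peptides needn't mean a few hundred antigens, because one antibody can bind many.

You could conclude that serum IgG binding carries a real signal distinguishing dogs with untreated B cell lymphoma from healthy dogs, and that it merits a prospective study. I would lock the peptides, model and threshold, then enrol dogs presenting with enlarged lymph nodes or other grounds for suspicion, using cytology or histology as the reference. Expect accuracy to be somewhat lower there, and leave claims about screening or early detection until they have been tested.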